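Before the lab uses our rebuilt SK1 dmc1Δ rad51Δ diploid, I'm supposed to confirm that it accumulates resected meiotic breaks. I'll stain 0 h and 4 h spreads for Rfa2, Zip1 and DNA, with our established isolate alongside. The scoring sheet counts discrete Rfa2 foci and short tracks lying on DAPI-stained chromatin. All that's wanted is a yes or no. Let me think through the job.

Could anything in this background fool the score? These cells do form large Rfa2 clumps, as do rad50S cells that cannot resect. That matters when someone sums the fluorescence of entire nuclei to argue that one strain resects more than another. But the clumps are large and occupy DAPI-poor regions, and my sheet counts small foci and short tracks on chromatin. They never enter the count, so I can read it in the ordinary way.

Here is the order of work.

1. I'll sporulate the rebuilt diploid and the established isolate side by side, taking cells at transfer to sporulation medium and again four hours later.

2. I'll spheroplast, spread and fix the samples, then stain them in one batch so that antibody conditions match.

3. I'll set the exposure on the established isolate's 4 h slide and hold it constant. Choosing nuclei in the DAPI channel will stop me from favoring those with attractive Rfa2 staining.

4. With the slides coded, I'll count foci and short tracks in about 100 well-spread nuclei per sample, as the sheet specifies. I'll note Zip1 status too, so that a culture slow to enter meiosis isn't mistaken for a faulty strain.

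5. After decoding, I'll compare each isolate's Zip1-positive 4 h nuclei with its 0 h baseline, and then compare the two isolates.

RPA coats the single-stranded tails left by resection, and without Dmc1 and Rad51 those tails persist. I therefore expect little staining at the start and abundant foci and tracks in prophase. If the established isolate fails to show that, I'll repeat the preparation.

If the rebuilt diploid shows the same clear rise as the established one, I'll record that it accumulates resected breaks and release it to the lab.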